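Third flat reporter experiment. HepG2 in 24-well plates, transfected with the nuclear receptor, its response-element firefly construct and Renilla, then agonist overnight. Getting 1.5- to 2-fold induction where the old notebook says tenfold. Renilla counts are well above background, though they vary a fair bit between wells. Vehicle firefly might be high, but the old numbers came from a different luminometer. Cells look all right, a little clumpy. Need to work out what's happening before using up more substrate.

My best bet is that the reporter is already on in vehicle wells, leaving little room for induction. I can't compare raw counts between luminometers, but fold induction should carry over. In order, I should suspect:

- Serum ligands are activating the receptor. I'll switch to charcoal-stripped serum a day before dosing, and drop phenol red if this is an estrogen receptor.
- Too much receptor is raising the baseline. I'll try five- and tenfold less, topping up with empty vector.
- The agonist has degraded. I'll make fresh stock and use a saturating dose, with DMSO at 0.1%.
- Clumping is making transfection uneven, though that explains scatter better than flatness. I'll dissociate thoroughly and use one master mix.

Before spending substrate, I'll reanalyze the existing firefly and Renilla counts separately, since agonist-driven Renilla would hide induction, and check the notebook for serum type and cotransfected RXR.

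Then I'll run 16 wells in duplicate conditions: normal or stripped serum, with or without receptor, and vehicle or fresh agonist. A lower baseline in stripped serum implicates serum. A high receptor-dependent baseline in both points to excess receptor. Recovery in both implicates the old agonist. If receptor makes no difference, I'll sequence both plasmids, then thaw earlier cells if they're correct.

Freezing the spare lysate will let me reread without retransfecting.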